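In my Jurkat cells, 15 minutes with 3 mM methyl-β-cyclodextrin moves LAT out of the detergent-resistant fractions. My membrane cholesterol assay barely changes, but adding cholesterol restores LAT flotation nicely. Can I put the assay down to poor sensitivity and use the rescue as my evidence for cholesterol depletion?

Best answer: No. Mild cyclodextrin treatment can remove phosphatidylcholine and sphingolipids without visibly lowering bulk cholesterol, and added cholesterol may compensate for them. Reports vary between labs, so check your own membranes. Measure all three classes per milligram of protein in vehicle, treated, add-back and time-matched recovery samples, and calculate each loss as 1 − treated/vehicle. Cholesterol loss is a supported explanation if it alone falls and add-back normalizes both its level and LAT flotation. Otherwise, call the shift cyclodextrin-sensitive and reversed by cholesterol loading. Your flat reading could also conceal a plasma membrane loss.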